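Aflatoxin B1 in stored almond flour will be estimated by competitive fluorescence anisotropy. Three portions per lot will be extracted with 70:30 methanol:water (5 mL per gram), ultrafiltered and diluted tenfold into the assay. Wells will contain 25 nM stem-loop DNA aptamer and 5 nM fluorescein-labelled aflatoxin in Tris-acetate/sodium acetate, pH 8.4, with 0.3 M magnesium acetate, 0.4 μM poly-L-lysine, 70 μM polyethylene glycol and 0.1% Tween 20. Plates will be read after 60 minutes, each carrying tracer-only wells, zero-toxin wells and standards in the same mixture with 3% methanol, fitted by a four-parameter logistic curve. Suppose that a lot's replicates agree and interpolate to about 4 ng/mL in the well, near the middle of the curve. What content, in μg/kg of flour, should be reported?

Working back from the well, 4 ng/mL after a tenfold dilution means 40 ng/mL in the extract. At 5 mL per gram, that is 200 ng per gram of flour.

The solvent is not quite matched, because your sample wells contain 7% methanol and your standards contain 3%. Methanol can weaken the binding of a hydrophobic tracer, lowering anisotropy and mimicking toxin. However, four extra percentage points should lower a DNA stem's melting temperature by only a degree or two, and 0.3 M magnesium strongly stabilizes the fold. The slight increase in viscosity pushes anisotropy the other way. To create a mid-curve reading from clean flour, that small solvent difference would have to remove about half the binding signal, which is unlikely. My rough expectation is a bias of up to a few tens of percent, which affects the precision you can claim but leaves the lot heavily contaminated. Zero-toxin wells at 7% methanol would show any shift, and matching the standards would remove it.

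Incomplete extraction or adsorption to the ultrafilter could make the result low. But 70% methanol is a good solvent for aflatoxin B1 and discourages adsorption, and the toxin is far smaller than the membrane cutoff. Losses should therefore be modest, and you should not apply a correction without measuring recovery from spiked flour.

Report approximately 200 μg/kg of aflatoxin B1, described as an aptamer assay estimate uncorrected for recovery. That is roughly ten or more times typical food limits, far beyond what either effect is likely to explain, so hold the lot and obtain chromatographic confirmation if a regulatory decision depends on it.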